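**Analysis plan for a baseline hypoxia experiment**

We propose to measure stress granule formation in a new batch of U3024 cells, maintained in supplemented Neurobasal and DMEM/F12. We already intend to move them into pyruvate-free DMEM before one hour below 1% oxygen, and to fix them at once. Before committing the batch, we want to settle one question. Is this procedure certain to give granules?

The procedure is established for this line, and we expect it to work, although no individual run is guaranteed. In pyruvate-free DMEM below 1% oxygen, around two thirds of U3024 cells become granule-positive within an hour. Leaving them in Neurobasal-based medium may prevent that response. Pyruvate is the leading explanation, but the switch also removes antioxidants and growth factors, so the cause remains unsettled. That does not weaken our plan, because replacing the entire medium works in either case.

Each run will follow these steps.

1. About one hour before exposure, we will replace the growth medium with high-glucose DMEM containing glutamine, with neither serum nor sodium pyruvate. We will read the formulation, since DMEM is sold both with and without pyruvate.
2. We will give normoxic controls the same medium change and handling.
3. We will draw off half the medium and flush the chamber with nitrogen for ten minutes to bring oxygen below 1%.
4. We will end the exposure at one hour in total and fix immediately, using fixative set out in advance. Reoxygenation clears U251 granules in 15–30 minutes, and we will allow no waiting time for U3024 either.
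5. We will stain for TIAR and G3BP2 and count a cell as positive only if it has cytoplasmic foci containing both.

The primary outcome will be the percentage of positive cells under hypoxia minus the percentage in the matched control. We will describe it as the response to hypoxia in this DMEM, without attributing it to pyruvate removal.

If the response is unexpectedly weak, we will examine the chamber seal, oxygen level, medium bottle and time to fixation, and repeat any faulty run before drawing conclusions about the batch. On that basis, we will commit the cells and proceed with the full medium switch.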